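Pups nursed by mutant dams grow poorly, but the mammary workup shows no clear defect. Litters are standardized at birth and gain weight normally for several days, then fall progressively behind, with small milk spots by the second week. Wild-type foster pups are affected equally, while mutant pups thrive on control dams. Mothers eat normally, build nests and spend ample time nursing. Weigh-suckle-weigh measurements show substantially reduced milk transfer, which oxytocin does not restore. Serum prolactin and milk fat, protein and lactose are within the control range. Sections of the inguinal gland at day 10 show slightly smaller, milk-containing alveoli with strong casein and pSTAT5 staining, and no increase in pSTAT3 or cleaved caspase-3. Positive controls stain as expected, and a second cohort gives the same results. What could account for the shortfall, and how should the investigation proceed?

My best bet is too little secretory tissue, possibly in glands you haven't examined. Pups draw on all five pairs, and normal markers in the inguinal (number 4) gland don't exclude involution elsewhere. In order, I would consider:

- Premature involution of other glands. The thoracic (number 3) pair can regress severely while number 4 shows only smaller alveoli, which would fit the progressive shortfall. How often this happens is uncertain, so look directly for alveolar loss with raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5.
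- Too few secretory cells, from limited development in pregnancy or failed expansion after birth. A small gland can cope until demand rises. Compare gland weights, whole mounts, epithelial fraction and total gland DNA in late pregnancy and at days 2 and 10. Add EdU or Ki67 at the early stages, and count binucleated cells.
- Low output per cell. Lactose draws water into milk, so reduced synthesis can lower volume while concentrations stay normal. If cell numbers match, measure alpha-lactalbumin, GLUT1 and lactose synthesis in explants per unit DNA.
- Impaired milk removal. Failed oxytocin rescue doesn't exclude defective myoepithelium or nipples, although small alveoli without pSTAT3 argue against stasis in number 4. Watch an exposed gland contract with oxytocin.

At the next day 10 necropsy, photograph all ten glands. Weigh, fix and freeze numbers 3 and 4 separately, plus any abnormal gland, and run your full panel against controls at the same position. Record pup deaths and suckled teats, since abandoned glands also involute. If number 3 is shrunken, examine it in late pregnancy to distinguish regression from failed development.

Meanwhile, use existing slides, measuring epithelial area across whole sections and multiplying the fraction by gland weight, if recorded. Halving the litter should restore growth if capacity is limiting, though it won't separate the first three causes.

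If these are unrevealing, transplant mutant and control epithelium into opposite cleared fat pads and compare them at parturition to test for an epithelial defect.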